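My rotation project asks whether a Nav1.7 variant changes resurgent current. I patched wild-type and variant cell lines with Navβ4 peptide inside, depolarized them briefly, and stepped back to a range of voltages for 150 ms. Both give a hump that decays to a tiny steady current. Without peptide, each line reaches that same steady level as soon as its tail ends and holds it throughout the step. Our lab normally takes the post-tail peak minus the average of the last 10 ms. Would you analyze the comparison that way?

Taking the peak minus the final current is standard, and its weakness is the assumption that the background at the end equals the background under the peak. That assumption fails in Nav1.9, for example. Its resurgent current peaks in about 2 ms, while a probable window current grows long afterward, so the subtraction removes current that had not yet developed at the peak.

Your recordings without peptide test the assumption directly. In both lines, the background is already steady when the tail ends, and it matches the final level with peptide. Nothing builds up during the step, so I would use your lab's analysis.

For each leak-subtracted sweep, find the inward peak after the tail and subtract the mean of the last 10 ms. Express the difference as a percentage of that cell's peak transient current. Compare the two genotypes across voltage, treating cells as the replicates and voltages as repeated measurements. Tabulate the small steady current too, since a variant can alter it independently of resurgence.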